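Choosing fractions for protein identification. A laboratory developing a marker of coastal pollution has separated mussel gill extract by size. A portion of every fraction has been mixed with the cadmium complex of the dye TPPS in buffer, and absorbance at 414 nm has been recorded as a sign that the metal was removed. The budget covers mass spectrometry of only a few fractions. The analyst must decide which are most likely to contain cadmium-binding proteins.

These readings cannot yet exclude any fraction. Protein can bind the liberated dye and shift its 414 nm band toward that of the cadmium complex at 432 nm, so a fraction rich in binders may appear empty. Before choosing, reassay portions with 0.1% SDS in the final mixture to suppress this interaction. Verify that cadmium-free dye still peaks at 414 nm with SDS and the most concentrated fraction. Then shortlist fractions that gain at 414 nm and lose at 432 nm against a protein-free blank. Because SDS may disrupt some binders, confirm important calls without dye or detergent.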